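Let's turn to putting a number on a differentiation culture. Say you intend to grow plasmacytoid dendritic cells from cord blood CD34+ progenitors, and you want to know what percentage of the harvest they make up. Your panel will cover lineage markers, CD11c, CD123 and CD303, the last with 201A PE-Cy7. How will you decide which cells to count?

Most people would set a fluorescence-minus-one threshold and count everything CD123+ CD303+. That gives too many, because underblocked CD123-intermediate cells bind the CD303 antibody mainly nonspecifically, and a tube without that antibody can't show it.

Instead, compare five tubes: no block, your regular block, human IgG, TruStain FcX, and those two combined. The combination all but erases the intermediate signal and preserves CD303 on CD123-high cells. When you see that selective drop, make that block your standard and count the cells that dropped as CD303-negative.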